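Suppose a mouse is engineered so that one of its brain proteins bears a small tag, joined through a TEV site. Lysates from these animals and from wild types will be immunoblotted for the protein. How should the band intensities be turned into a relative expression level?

Signal equals amount times signal per molecule. The knock-in/wild-type signal ratio therefore equals the abundance ratio only when both forms are detected equally. For N-terminally tagged GluA2 in mouse brain they are not: it blots as a faint, smeared doublet, although cleavage yields one band at wild-type strength. The mechanism is unsettled, and other proteins need checking.

Removing the tag lets the detection terms cancel. So incubate both genotypes with TEV or vehicle before denaturing, verify complete cutting, and probe the retained portion. Report abundance as cleaved knock-in signal divided by TEV-treated wild-type signal, each normalized to loading.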